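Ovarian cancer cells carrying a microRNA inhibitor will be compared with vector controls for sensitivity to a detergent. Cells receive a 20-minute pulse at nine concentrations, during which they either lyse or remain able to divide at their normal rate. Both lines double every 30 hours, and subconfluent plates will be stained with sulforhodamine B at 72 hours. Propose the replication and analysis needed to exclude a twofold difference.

Model answer: A negative claim will depend on one scheduled observation, which is unsafe if the response could still be developing. Mouse stem-cell models of the blood-brain barrier, for instance, look leaky on a two-day human schedule although they seal within a week. In this kind of assay, carboplatin resistance can go unseen at 72 hours and emerge at 120, probably because condemned cells persist and take up stain.

That error needs delayed death. Here each cell's fate is sealed and carried out within the pulse, so the stain measures only survivors and their descendants.

The standard endpoint is therefore adequate. Start with three independent experiments in triplicate wells, normalize each line to its untreated signal, and fit IC50s. Calculate a 95% confidence interval from the per-experiment log ratios, and exclude a twofold difference if the back-transformed interval lies wholly between 0.5 and 2.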